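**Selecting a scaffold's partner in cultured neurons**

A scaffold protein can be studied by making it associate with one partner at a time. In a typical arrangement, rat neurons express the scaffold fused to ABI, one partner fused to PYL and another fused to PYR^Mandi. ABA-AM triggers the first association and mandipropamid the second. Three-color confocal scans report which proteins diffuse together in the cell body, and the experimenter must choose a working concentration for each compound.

Test both compounds against both receptors at 5 µM, then lower ABA-AM until unwanted binding is tolerable and PYL binding remains sufficient. Optimizing the intended pair alone hides a leak: the engineered PYR^Mandi, though nominally ABA-insensitive, binds ABI weakly at micromolar ABA-AM, even alongside PYL. Mandipropamid does not detectably activate PYL. Expect the leak to drop below 10% around 200 nM ABA-AM. Because this figure has narrow support from a different cell type, confirm it by measuring both pairs in the neurons themselves.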